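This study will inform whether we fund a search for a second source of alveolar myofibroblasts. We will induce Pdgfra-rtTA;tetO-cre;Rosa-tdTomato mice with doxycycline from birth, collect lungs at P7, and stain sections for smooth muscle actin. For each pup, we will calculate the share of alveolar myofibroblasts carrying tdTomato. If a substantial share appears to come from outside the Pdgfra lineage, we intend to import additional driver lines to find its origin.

**Induction.** An unlabeled myofibroblast suggests another source only if the Pdgfra lineage is well labeled. Practical experience with these lungs is that maternal chow alone marks far fewer cells than also injecting the pups, which could send us after a source that does not exist. Each pup will therefore receive a single intraperitoneal dose of doxycycline, 100 mg/kg, at P0. At 10 mg/mL in sterile saline, this is 10 µL per gram. Dams will change from ordinary food to chow with 625 mg doxycycline per kg that day and remain on it through P7.

**Quality control.** We will first calculate efficiency as reporter-positive Pdgfra-expressing cells divided by all Pdgfra-expressing cells. The percentage of labeled cells containing smooth muscle actin cannot substitute, because sparse labeling can give the same percentage. Undosed animals of matching genotype will establish background.

**Interpretation.** The label will represent the whole first week, since induction continues throughout it. We will import new lines only if the unlabeled share clearly exceeds what incomplete labeling could explain.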